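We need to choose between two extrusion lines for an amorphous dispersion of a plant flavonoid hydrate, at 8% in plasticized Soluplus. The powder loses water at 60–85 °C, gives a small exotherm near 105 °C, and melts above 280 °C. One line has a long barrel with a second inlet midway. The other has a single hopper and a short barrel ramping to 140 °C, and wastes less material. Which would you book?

The lines differ in whether your two materials must have the same thermal history. That matters when one of them is receptive for only a moment, because it may have settled down again by the time its partner can flow around it.

Water loss followed by an exotherm hints that your flavonoid becomes disordered and then recrystallizes. On the short line, both could happen before the Soluplus is well melted, leaving high-melting crystals that are hard to dissolve. You might then write off extrusion altogether. This sequence probably explains why carbamazepine dihydrate loses its benefit in a preblend, but evidence from one drug can only make it a suspicion for yours.

Book the long line for a trial, so that you can melt the carrier, cool it, and feed the hydrate into it separately. Put two hot kneading blocks upstream for the polymer and plasticizer. Set the second inlet and everything after it near 75 °C, within your dehydration range and well below the exotherm. Measure the melt there, and adjust the plasticizer toward 1,000–10,000 Pa·s. Fit a 90° kneading block directly after that inlet. Then run hydrate and anhydrous flavonoid identically, and commit to this layout if the hydrate leaves fewer crystals under a polarizing microscope.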